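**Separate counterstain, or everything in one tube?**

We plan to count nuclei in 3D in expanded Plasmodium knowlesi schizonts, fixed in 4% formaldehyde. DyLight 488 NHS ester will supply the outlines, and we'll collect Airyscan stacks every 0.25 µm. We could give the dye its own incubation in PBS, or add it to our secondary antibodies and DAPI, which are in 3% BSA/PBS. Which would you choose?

**Best answer**

Your options differ in the liquid surrounding the stain, as well as in timing. With a label that marks many things at once, changing that liquid can change which things stand out, so the chemically cleaner option needn't give the more useful picture.

A separate incubation keeps the ester away from competing amines on BSA, but I suspect it would cost you the boundaries, leaving touching nuclei to be counted as one. In expanded P. falciparum, plain PBS brings out protein-dense organelles, whereas 3% BSA brings out the red cell membrane, parasite plasma membrane and nuclear envelope. Nobody knows why, and your species needs its own test.

I'd favour the single tube. Halve one gel and stain with 10 µg/mL dye for 2.5 hours, using one diluent for each half. If the effect carries over, single slices of the BSA half should show a rim around each nucleus, whatever their overall brightness. In that case, subtract the NHS channel from DAPI, build surfaces with an automatic threshold, and inspect them for merged, split or eroded nuclei before accepting the counts.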